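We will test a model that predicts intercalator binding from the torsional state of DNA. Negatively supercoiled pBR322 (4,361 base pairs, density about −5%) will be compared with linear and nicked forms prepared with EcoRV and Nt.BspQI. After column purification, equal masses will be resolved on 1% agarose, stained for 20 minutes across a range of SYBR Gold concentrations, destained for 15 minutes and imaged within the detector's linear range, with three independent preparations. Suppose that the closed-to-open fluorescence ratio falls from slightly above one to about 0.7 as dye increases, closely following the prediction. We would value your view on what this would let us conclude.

Intercalation unwinds DNA. In a negatively supercoiled circle, the first dye molecules relieve strain and bind more readily than they do to open DNA. Once the original deficit of roughly 21 turns is absorbed, further binding generates positive supercoils and is penalized. Linear and nicked molecules can rotate freely, so the ratio should start above one and then fall below it.

Using a single plasmid could matter if its length or sequence produced that pattern. However, all three forms share both, so intrinsic binding preferences largely cancel. At several kilobases, torsional energy per base pair depends mainly on supercoiling density and very little on length. Local structural transitions might absorb some initial strain, but they would have to involve a large share of the molecule to explain a 30% deficit at high dye, where negative strain has already gone.

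Gel staining also need not reach equilibrium, and destaining removes some dye, making the effective concentration uncertain. This could shift the curve along the concentration axis. However, the forms receive identical treatment, and a fixed loading or recovery error could not produce a concentration-dependent crossover. The nicked circle additionally separates torsional constraint from circularity.

The result would support the model: topological closure slightly favours SYBR Gold binding at low loading and suppresses it at high loading, by about 30% if fluorescence tracks bound dye. Heavily stained gels would correspondingly underestimate closed DNA. Absolute binding constants would be less secure than the trend, and other dyes or starting densities would remain predictions to test.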